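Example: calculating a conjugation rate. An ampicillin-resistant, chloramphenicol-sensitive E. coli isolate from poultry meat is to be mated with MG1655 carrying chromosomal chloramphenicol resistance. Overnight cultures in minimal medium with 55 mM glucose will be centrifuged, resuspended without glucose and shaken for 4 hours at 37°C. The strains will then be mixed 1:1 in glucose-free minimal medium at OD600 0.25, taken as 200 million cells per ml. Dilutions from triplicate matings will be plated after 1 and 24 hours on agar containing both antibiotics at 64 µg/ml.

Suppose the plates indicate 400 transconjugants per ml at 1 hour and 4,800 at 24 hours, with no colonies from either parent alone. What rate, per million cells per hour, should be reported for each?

Each colony represents a recipient that acquired the plasmid, or a descendant of one, so growth could inflate the later count. Explaining the twelvefold rise that way would require about 3.6 doublings. Glucose carried over with the pellet should be consumed during the four-hour starvation, and nutrients from dead cells would support little growth. Death would lower the count, but E. coli generally survives a day without carbon well.

Transfer could also continue on the plates, which the single-parent controls would not reveal. However, chloramphenicol stops donor protein synthesis, and ampicillin attacks recipients as they resume growth, so this contribution should be small. A constant plating background could not explain the rise, and plating immediately after mixing would measure it.

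Using the stated total of 200 million cells per ml, the 1-hour rate is 400 ÷ 200 ÷ 1, or 2 transconjugants per million cells per hour. The 24-hour rate is 4,800 ÷ 200 ÷ 24, or 1 transconjugant per million cells per hour. Both should be reported as averages from the time of mixing, at this density and per total cells, rather than per donor.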